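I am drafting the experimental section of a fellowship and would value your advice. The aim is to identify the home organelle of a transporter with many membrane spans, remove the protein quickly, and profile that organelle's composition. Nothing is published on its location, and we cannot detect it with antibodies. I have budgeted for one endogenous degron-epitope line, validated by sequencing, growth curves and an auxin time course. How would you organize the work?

Budget for a companion line bearing just the epitope, about 1–4 kDa. Your whole proposal depends on naming the right organelle, and a degron fusion can pass all three validations while largely stuck upstream of it. Nobody yet knows how widespread this is, but checking reuses your existing reagents.

Begin by making both lines together, with donors that differ only by the degron. Let marker co-staining of the companion line, at several cell-cycle stages, select the organelle.

Then compare the lines before adding auxin. Measure what proportion of each cell's background-corrected fluorescence lies in that organelle, the Golgi and the endoplasmic reticulum. If the gap exceeds clonal variation, favor the companion line for now and seek confirmation through mass spectrometry of fractionated, unedited cells.

Only then start depletion. Even a misplaced fusion is serviceable when untreated cells behave normally, degradation is efficient and a copy without the degron restores function. Corroborate the phenotype with a separate knockdown method. Profile untreated degron cells and auxin-treated parents too, so that effects of the tag or auxin are not credited to transporter loss.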